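A clear halo on a penicillin plate can reveal a soil bacterium that disables its neighbours' resistance enzyme. Weak producers may make no halo until the penicillin is raised tenfold, probably because partly inhibited enzyme copes with the usual dose.

Similarly, antibody staining that finds the protein LRRK2 in human immune cells can miss it in mouse cells, probably because they contain less. Extra gene copies make it visible. Both assays return a blank for something merely faint.

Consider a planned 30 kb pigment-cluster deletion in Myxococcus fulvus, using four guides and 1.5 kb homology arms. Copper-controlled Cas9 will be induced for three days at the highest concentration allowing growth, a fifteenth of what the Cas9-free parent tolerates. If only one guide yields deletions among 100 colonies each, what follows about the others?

The successful guide resembles the strong producer or the human cell, and cannot show that the test detects lesser activity. The others are bounded only below about 3% at this induction. They may be short of Cas9, and wrongly written off.

Here a sustained increase would halt growth. In M. xanthus, however, cells survive several times the arresting dose for one generation, which can recover deletions from unproductive guides. Whether M. fulvus behaves likewise needs checking.

Try several one-generation pulses around five times the arresting concentration, staying below the parent's tolerance, and plate without inducer. Include uninduced and mildly induced controls. Choose the best confirmed deletion frequency that leaves enough survivors, and screen about 300 colonies per guide before rejecting any.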